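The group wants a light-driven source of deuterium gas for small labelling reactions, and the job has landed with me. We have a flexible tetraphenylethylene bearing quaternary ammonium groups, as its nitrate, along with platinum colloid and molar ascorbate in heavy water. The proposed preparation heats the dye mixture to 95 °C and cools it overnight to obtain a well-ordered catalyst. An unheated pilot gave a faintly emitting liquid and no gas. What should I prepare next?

Before spending more heavy water, I should establish whether there are any particles. This kind of emitter becomes useful when its rotating rings are held still. Nitrate pairs poorly with its headgroups, and abundant ascorbate may keep it dissolved however concentrated the medium looks.

My first step is a small sodium iodide titration in the deuterated donor solution. Iodide's diffuse charge lets it pack with cationic dyes, and it need not shut down platinum. I will bracket 25 mM, select the concentration where fluorescence quantum yield stops climbing, and verify solids microscopically.

I also want to drop the overnight treatment. Rapid salt addition can give material about an order of magnitude more active than annealed crystals, probably in part because more surface is exposed. Emission can understate that loss badly. The estimate comes from another dye family, so I will split one suspension, anneal half and measure gas from both.

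After nitrogen purging, I will illuminate those beside a control given heavy water instead of iodide stock. Finally, I will filter a reacted sample and test both fractions. The solid should carry the activity.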